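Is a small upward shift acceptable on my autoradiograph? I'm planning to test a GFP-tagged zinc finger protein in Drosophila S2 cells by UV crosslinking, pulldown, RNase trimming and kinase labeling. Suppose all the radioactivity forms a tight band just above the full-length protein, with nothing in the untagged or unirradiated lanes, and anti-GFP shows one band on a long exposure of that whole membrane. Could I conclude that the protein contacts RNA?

Best answer: Yes, that would be the ordinary positive result. RNase leaves a short piece of RNA attached to the crosslinked molecules, and it slows them slightly. Since only a small fraction of the protein crosslinks, the antibody mostly shows you free protein, with the radioactivity sitting at or a little above it.

Interpretation takes more work when the main band is blank and the label lines up with a separate, minor band that also reacts with the tag antibody. You would then have to evaluate each form against the controls, and exclude cleavage in the lysate before proposing that a subpopulation binds RNA.

In your scenario, the whole membrane shows a single GFP-reactive species, and all the label sits just above it. There is no second form to assign. The empty untagged lane ties the signal to your construct, and the empty unirradiated lane shows that it depends on crosslinking.

Show the film and blot side by side with both controls, and report that the protein crosslinks to RNA in S2 cells.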